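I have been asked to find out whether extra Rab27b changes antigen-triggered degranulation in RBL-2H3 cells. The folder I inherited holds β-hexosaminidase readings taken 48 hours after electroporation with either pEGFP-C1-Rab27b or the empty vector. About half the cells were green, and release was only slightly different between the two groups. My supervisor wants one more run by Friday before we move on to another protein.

The nongreen cells secrete too, so I am losing roughly half of any effect. My vector carries neomycin resistance, and although stable lines take a week or more, one day of G418 can bring expressing cells to nearly 90%. That fits before Friday. I will let both groups recover for 24 hours, give both 0.6 mg/ml G418 until hour 48, wash away dead cells, and sensitize and assay equal numbers of viable survivors. This shortcut rests on one laboratory's experience, so I will check enrichment by flow cytometry.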